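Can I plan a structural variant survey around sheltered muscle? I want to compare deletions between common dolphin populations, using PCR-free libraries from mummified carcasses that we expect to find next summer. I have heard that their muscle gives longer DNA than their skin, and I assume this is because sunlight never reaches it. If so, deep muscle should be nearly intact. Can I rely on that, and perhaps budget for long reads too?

Plan on muscle, but do not expect intact DNA. In mummified common dolphins from western Portugal, extracted with one column kit, frozen muscle gives less fragmented DNA and meets PCR-free integrity requirements more often, while skin gives more and purer DNA. You cannot count on reaching long-read or standard whole-genome requirements.

Shelter is only one possible explanation. Skin's extra disruption and overnight digestion could break its DNA, and muscle's long fragments could be microbial, which would do nothing for your deletion calls.

Results also differ between labs, so start with a few carcasses. Divide both tissues between freezing and 96% ethanol, match digestion times, and compare the extracts by gel and long cetacean-specific PCR. Keep frozen muscle unless something else amplifies better.

For the survey, freeze plenty at −20 °C, including deep layers to try if the first extract is too fragmented. Select extracts by measured length, which concentration does not predict. Budget for short reads, and limit the survey to deletions they can detect.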